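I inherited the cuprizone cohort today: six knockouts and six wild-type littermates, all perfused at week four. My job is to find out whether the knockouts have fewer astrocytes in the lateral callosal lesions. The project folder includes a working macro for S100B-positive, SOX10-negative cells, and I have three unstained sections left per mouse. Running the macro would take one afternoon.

The lateral location worries me. S100B catches almost every GFAP-positive cell in midline lesions, but out here I could lose around a third, and I can't assume that fraction holds in knockouts. No macro will recover unstained cells.

I'll plan on GFAP, then test that choice with a GFAP/S100B/SOX10/DAPI stain in both genotypes. My denominator will be SOX10-negative cells showing either astrocyte marker, which still omits any showing neither. Whichever marker captures a large, comparable share in both genotypes gets used, even if I spend the week counting by hand.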